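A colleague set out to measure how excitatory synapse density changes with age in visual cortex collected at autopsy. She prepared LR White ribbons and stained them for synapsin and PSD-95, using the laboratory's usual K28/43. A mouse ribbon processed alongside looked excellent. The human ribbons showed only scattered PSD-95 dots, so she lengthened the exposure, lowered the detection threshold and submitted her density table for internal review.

These counts should be set aside until the antibody has been chosen on the donor tissue itself. The mouse control shows that the reagents work on mouse. In resin sections of autopsy cortex, K28/43 can leave little except nonspecific dots, and longer exposures merely make those easier to count.

The fix is to try other clones from the same immunization, because the failure can belong to a single clone. She should begin with K28/77 and also order K28/74 and K28/37. That advice rests on sparse, descriptive evidence, so each needs titrating on 70 nm serial sections from several young and old donors, together with synapsin and an unrelated antibody to PSD-95.

Credible puncta will usually appear in adjacent sections, face presynaptic label, and be absent from nuclei and inhibitory contacts. Lipofuscin must be excluded, particularly as it accumulates with age. She should favor the clone that combines many reference-defined synapses per volume with a high synaptic share of its puncta, then recount every donor. Any decline with age should also hold with a second clone.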